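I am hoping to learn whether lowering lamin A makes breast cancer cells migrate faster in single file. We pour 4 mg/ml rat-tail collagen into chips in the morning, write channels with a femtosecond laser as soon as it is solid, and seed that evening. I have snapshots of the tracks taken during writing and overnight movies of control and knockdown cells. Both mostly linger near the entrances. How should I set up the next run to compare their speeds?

Leave the set collagen hydrated for about 24 hours before you write in it. The laser makes room by expanding a bubble, and in a gel that has just solidified, that room is lost when the bubble goes. Your snapshots probably recorded gas, and your cells may have had no channels to enter. Longer movies or better tracking would not recover a channel migration speed from them.

On the first day, anchor the gel by treating the glass and PDMS with aminosilane followed by glutaraldehyde. Pour and set the collagen, including spares, and record the time.

On the second day, use the spares to calibrate each writing depth, since horizontal channels get narrower between 50 and 200 µm down. Try 800 nm, 1.2–1.4 W and a 40×, 0.8 NA water objective. Dose follows power divided by scan speed, so slow the scan until hairline tracks give way to lumens of roughly 8–10 µm. That transition may lie near 2 × 10⁵ J/cm², but locate it on your own instrument.

Aim initially for 8 µm and tune it for your line. Cells struggle to enter tighter channels, and at 12 µm you gain connectivity but lose single-file movement.

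After writing, wait out the bubbles, which may last two hours. Take confocal reflectance cross-sections and flow roughly 0.5 µm fluorescent beads from end to end. Do this before seeding, as cells would block the beads. Should lumens be missing, verify the gel's age before suspecting clogs or pushing harder.

Then seed both populations into verified channels of matching width, depth and gel age. Score entry separately from speed, and compare across independently cast gels.

The one-day wait rests on qualitative evidence in your type and concentration of collagen, with neither the minimum nor the mechanism settled. Shorten it only if identical channels in younger gels reliably remain open and pass beads after the gas clears.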